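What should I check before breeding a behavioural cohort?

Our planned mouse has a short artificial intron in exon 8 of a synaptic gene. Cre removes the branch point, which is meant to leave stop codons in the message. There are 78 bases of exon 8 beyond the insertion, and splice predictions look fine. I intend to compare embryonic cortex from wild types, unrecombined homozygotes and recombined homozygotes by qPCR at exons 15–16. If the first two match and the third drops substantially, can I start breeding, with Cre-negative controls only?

That pattern would not settle it. The cassette's donor can join exon 9, taking the last 78 bases of exon 8 out with the intron, and prediction software can miss this. Where it occurs, it can involve a minority of transcripts before Cre and practically all afterwards. Exons 15–16 remain in those transcripts, so your controls could look normal while lacking some intact message. Different labs get different results with these alleles, so look directly at yours.

1. Most importantly, add qPCR across the native exon 8–9 junction, with the forward primer inside the 78 bases. Run it beside 15–16 in all three genotypes.
2. For each assay, calculate ΔCt as target Ct minus reference Ct, and ΔΔCt as the sample's ΔCt minus the wild-type mean. Percent of wild type is 100 × 2^(−ΔΔCt). A lower value at 8–9 exposes loss that 15–16 conceals.
3. Run RT-PCR from exon 7 to exon 9, and from exon 7 to exon 10. Skipping gives a band 78 bases shorter than normal, while retention gives a longer one.
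4. Sequence all products, however dim. Retained and skipped messages can coexist.
5. Check protein, ideally with an antibody that would still recognise the shortened form. A 78-base deletion is in frame, and a protein missing 26 residues might still work.

If you find skipping before Cre, include wild types as well as Cre-negative mice, in case the latter are impaired. If you find it after Cre, first try a site where the lost length is not a multiple of three and an early stop follows. That should spoil the product, although skipping can continue.

I would drop my objection if both primer pairs showed normal splicing before Cre and retention alone afterwards, with 8–9 at wild-type levels in unrecombined mice. Hold the cohort until you have those answers.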